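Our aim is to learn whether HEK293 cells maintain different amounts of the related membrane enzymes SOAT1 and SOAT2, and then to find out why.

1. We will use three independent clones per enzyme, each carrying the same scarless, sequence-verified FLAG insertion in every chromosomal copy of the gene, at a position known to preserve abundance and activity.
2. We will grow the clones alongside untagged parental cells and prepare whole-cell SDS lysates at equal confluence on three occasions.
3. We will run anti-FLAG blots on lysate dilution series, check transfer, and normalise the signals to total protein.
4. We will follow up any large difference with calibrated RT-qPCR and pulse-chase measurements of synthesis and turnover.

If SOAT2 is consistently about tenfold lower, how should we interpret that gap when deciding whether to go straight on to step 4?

A tenfold gap in FLAG signal means a tenfold gap in protein only if the two enzymes reach the blot and are detected about equally well. Using the same epitope removes the problem of comparing different antibodies, and denaturation should largely remove differences in its accessibility. Neighbouring residues can still affect binding, so I would treat the exact ratio as approximate.

I see little room for the cell lines to mislead. Every copy is tagged and verified, the position is known to preserve abundance, and three clones make a clonal accident unlikely. The parental cells identify background bands, matched confluence limits differences in growth state, and the dilution series would expose saturation. I also considered sulfation of the FLAG tyrosine, which can mask the tag, but that happens in the Golgi lumen and these enzymes reside in the endoplasmic reticulum.

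What the outline leaves open is how the lysates are heated. Whole-cell SDS lysis avoids losing an enzyme during fractionation, but both proteins cross the membrane many times, and such proteins can aggregate when boiled in SDS. Related enzymes need not do so equally. If more SOAT2 were pelleted or trapped in the well, its band would be weak in every clone and on every occasion. It would still dilute linearly, and the total protein and transfer checks would look normal. I cannot say that this is happening, but it could produce a large gap that these controls would miss.

I would therefore prepare the step 2 lysates without boiling, warming them to about 37 °C in reducing SDS buffer, and keep the wells and stacking gel on one blot to look for trapped FLAG signal. If SOAT2 is about tenfold lower under those conditions, with little signal stranded at the top, I would be fairly confident that the cells really maintain much less of it, and I would go straight on to step 4.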